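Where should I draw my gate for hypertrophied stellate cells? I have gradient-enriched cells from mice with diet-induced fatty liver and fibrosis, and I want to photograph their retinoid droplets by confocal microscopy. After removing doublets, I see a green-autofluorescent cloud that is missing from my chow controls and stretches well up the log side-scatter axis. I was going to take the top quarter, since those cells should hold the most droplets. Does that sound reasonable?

Best answer: Take the middle of that cloud instead. The most granular events mostly leave the sorter opaque, glowing throughout and lacking discrete droplets, yet they still pass a fluorescence purity check. Switch side scatter to linear, since log compresses the bands, and read it from the 561 nm laser if available. Test-sort the medium and high bands, inspect them by phase contrast and green fluorescence, and cap the gate where opaque cells take over. This boundary rests on limited evidence, so find your own. Even below it, expect only about half to be intact.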